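A control can use up the very response that you hope to remove. Consider mice choosing between familiar and new maze arms. Researchers deliver light to the brain to disrupt their preference for novelty. But light during the delay and test can leave even mice without the light-sensitive protein choosing at chance, possibly through distraction. In any field, a reference near the floor leaves a treatment little to show.

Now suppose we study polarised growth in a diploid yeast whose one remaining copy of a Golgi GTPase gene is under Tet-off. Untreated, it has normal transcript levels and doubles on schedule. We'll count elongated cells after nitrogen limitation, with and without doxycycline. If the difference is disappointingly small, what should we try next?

Ask where the control starts. Our untreated cells correspond to those illuminated mice: they have had everything except the final manipulation. Losing an allele and native regulation may already have removed most elongation. More doxycycline would then achieve little, and we would wrongly call the gene unimportant.

You can try shielding a light, but our promoter replacement is built in, so we need other strains. A conditional strain can be partly mutant without repressor, however normal its RNA and growth. Put back the gene with about 1 kb of each native flank. Then count elongated cells in parent, conditional strain and add-back, with and without drug. A low untreated count that the add-back rescues implicates the gene, and repressed over wild type gives you the total effect.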